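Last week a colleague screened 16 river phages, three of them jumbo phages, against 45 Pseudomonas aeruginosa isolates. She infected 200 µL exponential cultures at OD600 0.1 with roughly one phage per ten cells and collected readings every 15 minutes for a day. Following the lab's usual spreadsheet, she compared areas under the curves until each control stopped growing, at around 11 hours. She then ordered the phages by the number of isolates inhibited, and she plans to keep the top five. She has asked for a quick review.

Recalculate every pair over a fixed 0–24 hours before setting any phage aside. The spreadsheet ignores everything after the control stops growing, and some phages do all their visible lysis in that period. A culture that follows its control for 11 hours and collapses at 15 is currently recorded as resistant. If that happens on many isolates, a broad phage appears useless.

The bench work is sound, and the existing files are enough. Divide each infected well's 24-hour area by that of the same isolate's control. Treat ratios under 0.8 as hits, making sure that replicate controls do not differ that much by themselves, and reorder the phages by their hit counts. To preserve the information on speed, list separately when each cumulative ratio first goes under 0.8.

Next, put the old and new calls side by side and look at the curves wherever they disagree. A gained hit may be late lysis, while a lost one may be brief early lysis with regrowth. Regrowth is little reason to keep the short window, since a ten-hour delay in curves like these still removes about half the area. Any culture still dropping against its control at the last reading justifies a longer pilot.

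This inspection matters because the evidence for late lysis rests on only two related jumbo phages of this species. Her three may behave differently.

She should then plate dilutions to confirm the hits, preferably with purified stocks to rule out other antibacterial agents in the lysates. If a jumbo phage shows nothing in 0.5% top agar, she should try 0.3%. Plates may also reveal siphoviruses or turbid-plaque phages that the liquid assay missed.

Finally, she should choose five phages that fill one another's gaps, late lysers included, and sequence them promptly to remove temperate ones. The ranking describes suppression in culture and does not establish clinical efficacy.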